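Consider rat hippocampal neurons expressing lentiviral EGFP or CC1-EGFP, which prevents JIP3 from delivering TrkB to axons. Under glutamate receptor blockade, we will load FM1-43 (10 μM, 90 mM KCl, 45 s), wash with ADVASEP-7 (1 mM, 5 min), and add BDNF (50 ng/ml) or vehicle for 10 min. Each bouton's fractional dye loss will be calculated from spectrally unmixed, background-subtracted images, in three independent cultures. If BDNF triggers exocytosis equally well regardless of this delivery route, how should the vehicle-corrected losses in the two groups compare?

Let's write down what we measure at each bouton: starting fluorescence minus final fluorescence, divided by starting fluorescence. We then subtract the mean vehicle loss for the same construct, which accounts for bleaching, washout and spontaneous release. Glutamate receptor blockade keeps recurrent network activity from driving the destaining.

Could CC1-EGFP reduce loading and so mimic poor release? Suppose a control bouton takes up 100 units and a CC1 bouton only 50. If each releases 30% of its labelled vesicles, they lose 30 and 15 units, but both score 30%. Loading cancels. It would matter if the signal fell so low that noise or non-releasable staining made up much of the denominator. Strong depolarisation with 90 mM KCl loads boutons without needing TrkB, and ADVASEP-7 strips surface dye, so we would need a severe loading defect that we have no particular reason to expect. The starting intensities would also reveal it.

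We should also consider the green protein, since EGFP and FM1-43 overlap spectrally and the two constructs may differ in axonal brightness. Any EGFP left in the dye channel would inflate the denominator and shrink the apparent loss. However, their emission spectra are distinct enough to unmix, and we are doing that. Even a residual equal to a tenth of the dye signal would only turn our illustrative 30% into about 27%.

So, if BDNF triggers exocytosis equally well without JIP3-mediated TrkB delivery, we should see about the same vehicle-corrected fractional loss in the EGFP and CC1-EGFP groups, with BDNF exceeding vehicle in both. A clearly smaller loss with CC1-EGFP would count against that premise and suggest that this delivery route contributes to the response.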